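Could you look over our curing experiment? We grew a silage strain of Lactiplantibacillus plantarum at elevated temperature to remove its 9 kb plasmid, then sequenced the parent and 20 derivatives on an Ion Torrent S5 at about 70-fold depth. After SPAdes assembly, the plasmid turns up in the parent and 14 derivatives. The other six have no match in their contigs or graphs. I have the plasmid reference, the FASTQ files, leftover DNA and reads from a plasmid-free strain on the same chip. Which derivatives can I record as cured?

The usual approach is to search the contigs and confirm the negatives in the graph, but both are products of the same simplification process. SPAdes can remove a whole plasmid from both while the reads still hold everything needed to reconstruct it. Your Ion Torrent data also went through that simplification. Neither 70-fold depth nor recovery in the parent excludes such a loss, so decide all six cases from their reads.

1. Trim the reads and map each derivative against the plasmid plus its own assembly. Sequence shared with the chromosome will then be recognized as ambiguous.

2. Compute breadth, which is covered plasmid bases divided by plasmid length. Also compute relative depth, which is median plasmid depth divided by median chromosomal depth.

3. Set cutoffs using your confirmed carriers and the plasmid-free strain. For carriers, remove the assembled copy of the plasmid from the mapping reference so that it does not compete for reads. This check has no validated universal thresholds, so make sure your controls separate cleanly.

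4. Count nearly complete coverage at carrier-like depth as a retained plasmid. Coverage of insertion sequences alone does not qualify. Very low relative depth could mean contamination or a partly cured population.

5. Reassemble with plasmidSPAdes and search again, particularly where mapping is positive. Another assembler or different k-mer sizes may help. An empty result cannot prove curing, since plasmidSPAdes misses plasmids whose depth resembles the chromosome's.

6. Settle borderline derivatives by plasmid-specific PCR on the DNA you sequenced.

Where deep reads show no plasmid-specific coverage, write "not detected in the reads". These are your candidates for cured strains, although a plasmid can also go missing during the sequencing culture, extraction or library preparation. Until then, all six remain "not detected in the assembly", and at least 14 derivatives still carry the plasmid.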